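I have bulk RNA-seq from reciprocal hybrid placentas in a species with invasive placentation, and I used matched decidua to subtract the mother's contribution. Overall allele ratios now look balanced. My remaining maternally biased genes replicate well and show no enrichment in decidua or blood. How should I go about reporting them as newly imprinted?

Hold that claim. The narrow layer of maternal cells beside invading trophoblast sticks to your samples but barely registers in bulk decidua. Its genes can therefore escape subtraction and pass every check you describe.

Locate each transcript with spatial single-cell data or in situ hybridization. Signal in that layer makes the bulk ratio uninterpretable, even alongside trophoblast signal. Then test allele usage in cells of verified fetal genotype, or transfer embryos into genetically distinguishable mothers. Until then, exclude these genes from imprinting analyses and say that either maternal cells or imprinting could explain their bias.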